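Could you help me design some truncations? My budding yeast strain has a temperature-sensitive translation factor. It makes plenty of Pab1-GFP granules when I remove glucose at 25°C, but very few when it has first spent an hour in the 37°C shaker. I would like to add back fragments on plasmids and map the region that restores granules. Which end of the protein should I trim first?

Before cloning, establish that there is a defect to rescue. That hour in the shaker can inhibit granules even in wild type.

Resuspend mutant and parent in prewarmed 37°C medium for just 10 minutes, starve them warm for another 10, and image alongside fed and 25°C controls. Start trimming only if shifting costs the mutant substantially more of its response than it costs the parent.

These timings are provisional, so watch the parent. If its granules become sparse, cut the heat and leave starvation unchanged. If your mutant now looks normal, try an hour at 33°C and check inactivation.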